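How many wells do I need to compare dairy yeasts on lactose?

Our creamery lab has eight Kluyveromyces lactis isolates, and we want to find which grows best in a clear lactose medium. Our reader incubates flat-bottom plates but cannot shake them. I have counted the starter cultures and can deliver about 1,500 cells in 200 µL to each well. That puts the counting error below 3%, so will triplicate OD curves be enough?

Best answer: A plate reader samples only a patch of the floor, where unshaken yeast settle and multiply. Your 1,500 founders will probably become isolated colonies, so their placement can scatter the curves well beyond your counting error.

Get a confluent lawn before choosing a replicate number. Keep 200 µL, but start log-phase cells around OD600 0.01, as measured in a spectrophotometer. That figure may not transfer exactly to K. lactis, so bracket it with at least four wells per density. Use the thinnest inoculum whose curves coincide and whose wells look uniformly coated the next day.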